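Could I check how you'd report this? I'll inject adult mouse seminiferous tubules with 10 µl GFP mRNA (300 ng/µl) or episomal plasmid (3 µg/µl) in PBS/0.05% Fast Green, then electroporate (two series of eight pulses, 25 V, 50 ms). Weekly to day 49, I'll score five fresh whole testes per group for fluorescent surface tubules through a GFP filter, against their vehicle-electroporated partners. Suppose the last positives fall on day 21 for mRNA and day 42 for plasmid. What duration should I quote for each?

Let's first ask what else could look green. Testis autofluoresces, particularly in the interstitial Leydig cells, and electroporation damage can add to that. To stretch our durations, though, this background would have to resemble GFP-positive tubule segments while being absent from the partner testes, which received the same vehicle and pulses. With fresh tissue and that paired comparison, this is unlikely.

Now we draw the timeline. We sample different animals weekly, so we can bracket the loss of signal between days 21 and 28 for mRNA, and between days 42 and 49 for plasmid. That uncertainty is too small to erase the gap. We are also seeing protein, which can outlast its template, so fluorescence at three weeks doesn't establish that the mRNA is still being translated.

We can quote about three weeks for mRNA and six weeks for plasmid: “At the doses used, GFP fluorescence in surface tubules was last detected on day 21 after mRNA delivery and day 42 after plasmid delivery, and was undetectable on days 28 and 49, respectively.” Alongside that, we give the number of positive testes out of five at each time.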